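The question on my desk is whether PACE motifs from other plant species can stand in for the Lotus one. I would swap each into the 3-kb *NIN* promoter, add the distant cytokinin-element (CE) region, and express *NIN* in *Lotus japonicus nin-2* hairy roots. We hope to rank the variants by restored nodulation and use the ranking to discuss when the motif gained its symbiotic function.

Any evolutionary argument depends on what an inactive PACE looks like in my backbone. With a 1-kb CE piece, mutated PACE appears to leave roots without nodules, though I can't back the pictures with total counts. With 5 kb, nodules form anyway. Using the short piece, I could mistake a consequence of trimming for the origin of nodule formation.

So every variant gets the 5-kb region, with 2,399 bp upstream and 2,231 bp downstream of the 472-bp core. Lotus PACE and mutated PACE go in the same batch as controls. The mere presence of nodules then won't show that a variant works. Infection is the informative process, since mutating PACE removes nearly all root hair threads, or all of them, at either length.

I'll count those threads, and record total and infected nodules separately 21 days after adding fluorescent *Mesorhizobium loti*. Sections should show bacteria in fluorescent nodules and none in the rest. I'll rank the variants by restored infection on the 5-kb backbone and frame the evolutionary claim around that.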